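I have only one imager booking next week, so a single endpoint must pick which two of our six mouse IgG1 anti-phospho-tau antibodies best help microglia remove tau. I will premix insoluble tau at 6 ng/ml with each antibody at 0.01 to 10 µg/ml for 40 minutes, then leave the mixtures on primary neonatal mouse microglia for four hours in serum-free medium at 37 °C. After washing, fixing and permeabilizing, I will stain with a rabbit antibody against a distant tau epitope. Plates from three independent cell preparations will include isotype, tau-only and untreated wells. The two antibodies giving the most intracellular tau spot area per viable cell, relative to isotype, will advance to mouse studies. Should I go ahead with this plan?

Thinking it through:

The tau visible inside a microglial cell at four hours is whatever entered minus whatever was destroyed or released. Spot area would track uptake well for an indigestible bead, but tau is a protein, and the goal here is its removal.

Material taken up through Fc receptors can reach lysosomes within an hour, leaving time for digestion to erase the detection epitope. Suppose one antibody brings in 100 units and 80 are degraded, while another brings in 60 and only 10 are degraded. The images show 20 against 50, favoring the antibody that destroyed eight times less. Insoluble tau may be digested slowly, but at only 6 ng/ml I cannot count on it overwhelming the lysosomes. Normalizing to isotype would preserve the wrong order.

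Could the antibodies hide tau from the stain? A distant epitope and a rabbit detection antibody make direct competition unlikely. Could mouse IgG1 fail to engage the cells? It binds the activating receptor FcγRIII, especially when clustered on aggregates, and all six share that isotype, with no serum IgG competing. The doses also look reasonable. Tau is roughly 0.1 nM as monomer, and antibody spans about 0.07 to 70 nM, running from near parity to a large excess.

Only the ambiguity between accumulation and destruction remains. Could I score destruction by blocking lysosomes and subtracting? That assumes the block is complete and leaves entry unchanged for four hours, and neither is assured. It would also stop the digestion that happens without antibody.

Here argument gives out and measured results have to take over. Lysosomal blockade can brighten tau-only cells more than cells given an effective antibody, so subtraction can mislead. Without inhibitors, effective IgG1 antibodies tend to leave primary microglia dimmer than isotype, and preventing Fc receptor binding brings the signal back, often above control. Support for this is slim outside one culture system, but that rebound is easy to test and would argue against an antibody merely hiding tau or keeping it outside.

Go ahead with the plates, but change the selection rule to the greatest reduction in spot area against isotype over the dose series and all three preparations. Require each winner to rebound in parallel wells pretreated for 1.5 hours with about 3 µg/ml anti-CD16/CD32. I am fairly confident in that choice, whereas rewarding brightness could advance the worst clearers.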